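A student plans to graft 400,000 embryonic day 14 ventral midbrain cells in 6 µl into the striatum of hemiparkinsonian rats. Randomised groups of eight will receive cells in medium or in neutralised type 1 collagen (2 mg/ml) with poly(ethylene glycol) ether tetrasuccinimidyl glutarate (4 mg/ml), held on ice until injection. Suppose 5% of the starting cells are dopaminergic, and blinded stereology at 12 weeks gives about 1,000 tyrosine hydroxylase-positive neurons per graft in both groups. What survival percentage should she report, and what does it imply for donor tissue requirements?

I first need the right denominator. Of 400,000 cells, 5% are dopaminergic, so each rat receives about 20,000 of the relevant cells. Finding 1,000 at 12 weeks gives 5%. Dividing by all the cells gives 0.25%, which is a yield per cell grafted and would understate dopaminergic survival twentyfold.

I wonder whether the tyrosine hydroxylase count really represents survivors. Some living neurons may stain weakly, and some precursors may acquire the marker after grafting. Either could shift the estimate, but 12 weeks allows ample maturation, and the host striatum contributes very few positive cell bodies. I see no reason for an error large enough to alter the picture of most cells being lost. Around 5% is also ordinary for fetal midbrain grafts.

Could the collagen group have received fewer viable cells, hiding a benefit? The mixture might set in the syringe, or the cross-linker might react with cell surface amines. To conceal a doubling of survival, these would have to remove half the dose. Ice slows gelation, and the reactive esters are also consumed by collagen and hydrolysis, so I would not assume a loss of that size. In any case, the count measures what the formulation delivers as actually used.

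She should report about 5% survival of the grafted dopaminergic cells in both groups, stating that this rests on the 5% starting fraction. Roughly 20 dopaminergic cells, or 400 total midbrain cells, are needed for each surviving neuron, so a graft of 2,000 neurons would take about 800,000 cells if the yield scales proportionally. She can convert that to embryos using her own cell yield per dissection. With about 95% lost either way, donor demand remains high, and this collagen formulation gives no evidence of reducing it.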